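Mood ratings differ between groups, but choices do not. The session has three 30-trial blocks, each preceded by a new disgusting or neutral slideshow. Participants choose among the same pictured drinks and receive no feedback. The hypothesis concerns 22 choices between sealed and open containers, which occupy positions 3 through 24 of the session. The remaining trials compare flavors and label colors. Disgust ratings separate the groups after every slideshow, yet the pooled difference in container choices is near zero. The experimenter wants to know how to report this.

A weak pooled result can be misleading when the trials of interest are scattered over several blocks, each with its own induction. Ratings may respond every time while the influence on choices drops, so that late trials drag down the average.

Here, positions 3 through 24 all lie in the first block, directly after the first slideshow. No later block contributes to the container estimate, and a decline between blocks cannot explain it. Proceed with the standard analysis.

1. Verify the group labels, response coding and planned exclusions.

2. Check that both groups were not choosing sealed containers almost every time, which would leave little room for a difference.

3. Keep all 22 trials and fit the planned mixed-effects logistic regression, with group as the predictor and random effects for participants and items.

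4. Compare the confidence interval with the smallest effect that would matter.

Report that the slideshows changed rated disgust without detectably changing container choices. A narrow interval around zero argues against a meaningful effect in this task, while a broad one leaves the question open.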